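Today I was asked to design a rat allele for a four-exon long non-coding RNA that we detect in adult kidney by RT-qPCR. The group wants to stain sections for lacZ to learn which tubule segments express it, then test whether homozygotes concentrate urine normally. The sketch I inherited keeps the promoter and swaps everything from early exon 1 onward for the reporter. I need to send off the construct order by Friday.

I will recommend two alleles, the full deletion for physiology and a replacement from exon 2 onward for staining. In each, lacZ gets its own start codon and Kozak consensus.

My worry is that keeping a promoter does not guarantee reporting. Mouse Hotair, replaced almost entirely from exon 1, gives its knockout phenotype without reporting expression, whereas its exon 2 allele reports faithfully. Lost regulatory or splicing elements might explain that, though this is untested. So even a clear urine defect would not validate our stain.

Why not build only the smaller replacement? The RNA it leaves might still work, so I want to compare its phenotype with the surer null.

I am extrapolating from one mouse locus, and exon 1 reporters often work. To check ours, I will stain kidneys from about five heterozygotes beside wild-type and proven lacZ tissue, with in situ hybridization on age-matched wild types. If the control stains and the RNA is present, blank heterozygotes will make me suspect the allele.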